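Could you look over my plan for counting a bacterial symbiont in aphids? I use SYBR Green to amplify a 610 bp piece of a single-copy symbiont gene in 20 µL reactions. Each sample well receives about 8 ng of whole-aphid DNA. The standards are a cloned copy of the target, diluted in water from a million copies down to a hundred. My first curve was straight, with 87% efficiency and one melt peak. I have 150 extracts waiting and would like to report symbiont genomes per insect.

Before running them, give every well some background DNA. Your standards contain almost none, and with a product this long they can amplify much less efficiently than aphid extracts. They then cross the threshold late, inflating your counts, possibly severalfold. A respectable standard curve can hide this.

1. Linearize the plasmid, and choose a carrier your primers cannot bind, such as pUC19.
2. Put carrier in the master mix for standards, extracts and blanks alike. Start at 0.05 ng/µL final, which is 1 µL of 1 ng/µL stock per reaction.
3. Pilot 0, 0.025, 0.05 and 0.1 ng/µL on high and low standards and a few extracts.
4. Export fluorescence without baseline subtraction. In LinRegPCR, estimate each baseline and fit log10 fluorescence against cycle over four to six exponential cycles. Percent efficiency is 100 × (10^slope − 1).
5. Keep the lowest dose at which standards and extracts agree within the 70–110% range, with negative blanks and unchanged melt peaks.

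The evidence is limited and not every master mix responds, so let the pilot decide.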